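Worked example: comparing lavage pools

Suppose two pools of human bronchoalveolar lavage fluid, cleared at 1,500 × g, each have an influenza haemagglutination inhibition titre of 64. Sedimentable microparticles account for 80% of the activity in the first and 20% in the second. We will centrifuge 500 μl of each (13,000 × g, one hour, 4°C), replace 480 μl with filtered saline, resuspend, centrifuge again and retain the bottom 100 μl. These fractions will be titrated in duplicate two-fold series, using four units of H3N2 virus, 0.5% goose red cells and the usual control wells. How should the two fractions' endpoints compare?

I'll start by splitting each titre into its parts, assuming the activities add. The first pool has about 51 titre units in particles and 13 in solution, and the second has the reverse. Collecting the particles from 500 μl into 100 μl concentrates them fivefold, giving particle titres of about 256 and 64 at full recovery.

My first concern is that soluble inhibitors left around the pellet could be credited to particles, especially in the second pool. The wash leaves 20 μl of the original liquid in 500 μl, a 25-fold dilution, and the second spin does not concentrate anything that stays dissolved. That leaves soluble titres of about 0.5 and 2, beside particle titres of 256 and 64. To double the second fraction's activity, carryover would need to be roughly thirty times greater, which is more than its undiluted supernatant contains. I can dismiss that.

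I also wonder about losing particles over two spins, since the pellets may be hard to see. An hour at 13,000 × g is reasonable for microparticles, though, and leaving liquid behind each time protects the pellet. Similar proportional losses would lower both titres while preserving their ratio. To erase the difference, recovery from the first pool would have to be about a quarter of that from the second, and nothing in this identical handling suggests that.

I therefore expect the first fraction to inhibit to about a fourfold higher dilution, or two wells further along the series, with endpoints near 256 and 64. Incomplete recovery could put both a well lower, near 128 and 32. If the second fraction matches its parent pool's titre of 64, that is simply because a fifth of the activity has been concentrated fivefold.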